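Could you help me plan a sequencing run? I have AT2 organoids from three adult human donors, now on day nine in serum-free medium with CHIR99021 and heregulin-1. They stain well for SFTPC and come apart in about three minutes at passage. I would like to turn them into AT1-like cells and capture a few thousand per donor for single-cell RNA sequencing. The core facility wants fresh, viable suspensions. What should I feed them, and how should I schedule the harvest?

Tomorrow, add a LATS inhibitor to your present medium and remove nothing. Try TRULI at 10 µM for seven days, refreshing every two to three days. This induces AGER while growth continues. The customary extra step of dropping CHIR99021 and growth factors can give shrunken, vacuolated organoids whose cells are damaged during release.

Allow thirty minutes for TrypLE at 37°C, triturate and look every four, and stop once single cells predominate. Rehearse on a spare dome, since the survival gain has not been quantified. Expect AT2 cells alongside mostly transitional AT1-like cells.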